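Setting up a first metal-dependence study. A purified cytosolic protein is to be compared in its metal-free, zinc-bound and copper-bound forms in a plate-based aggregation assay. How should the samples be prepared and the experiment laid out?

Set aside some untreated protein, then make one metal-free batch and prepare all three forms from it. Remove any His tag first, since it binds both metals. Dialyse overnight against 5 to 10 mM EDTA, then remove the chelator thoroughly by gel filtration into Chelex-treated 20 mM MOPS, 150 mM NaCl, pH 7.4. Confirm stripping by ICP-MS, measuring the untreated protein too. Tight sites may need EDTA at around pH 4, if the protein tolerates it.

Split the batch and slowly add one equivalent per site of ZnSO4 or CuSO4, or water for the control. If the stoichiometry is unknown, titrate a little first. Leave for an hour or overnight in the cold, then gel filter all three to remove free metal and seeds. Measure concentration and metal content again, and check folding by CD. Avoid phosphate, Tris and DTT, which precipitate or bind metals. If the site naturally takes Cu(I), as many cytosolic sites do, load and assay it anaerobically.

Cu(II) can irreversibly oxidise free cysteines, which may alter aggregation even when metal content and activity look right. If your protein has any, compare thiols in all three forms and untreated protein by maleimide-PEG gel shift, check intact mass (+32 or +48 Da) and run a non-reducing gel. Before crediting an effect to bound copper, confirm that thiols survive and that stripping again reverses it.

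Start with 25 to 50 µM protein and 20 µM thioflavin T, using 100 µL per well in a sealed, black, clear-bottomed, low-binding plate. Read every ten minutes for three days at 37 °C with shaking, exciting at 440 nm and detecting at 485 nm. Pilot this first, and if nothing happens, try a bead or more protein before acid or denaturant, which can release the metals.

Scatter four to six wells per form across the inner plate and fill the edges with buffer. Include protein-free blanks with each metal, untreated protein, and metal-free protein with 100 µM EDTA to reveal effects of stray zinc. Compare half-times across three independent preparations.

Copper can quench the dye and zinc often produces amorphous aggregates, so finish by spinning down each sample, measuring what remains soluble and examining the pellet by electron microscopy.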